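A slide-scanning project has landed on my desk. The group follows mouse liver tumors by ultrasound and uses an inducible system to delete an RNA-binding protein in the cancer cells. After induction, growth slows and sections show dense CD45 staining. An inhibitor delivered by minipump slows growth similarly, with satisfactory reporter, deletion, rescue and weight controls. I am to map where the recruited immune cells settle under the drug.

Most people would start by outlining immune hotspots, but that presumes recruitment. The pump exposes leukocytes throughout the body, so even this well-controlled inhibitor might thin them out while restraining tumors differently. I will count CD45+ cells per square millimeter across whole day-five sections, comparing each intervention with its control. I will also request ultrasound comparisons in normal and Rag2-deficient mice. Opposite density changes, or only the drug retaining its benefit without adaptive immunity, would rule out equivalence. Precedent is slight and mixed, so I must check our own tissue.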